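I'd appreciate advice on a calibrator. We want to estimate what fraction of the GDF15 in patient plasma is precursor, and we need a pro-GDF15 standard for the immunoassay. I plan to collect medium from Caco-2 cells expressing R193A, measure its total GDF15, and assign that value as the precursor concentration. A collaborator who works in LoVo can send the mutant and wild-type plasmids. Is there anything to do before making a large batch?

Yes, establish whether total GDF15 really equals precursor in that medium. R193A favors secreted precursor in LoVo, HCT116 and SW480, but your host, Caco-2, still yields a mature-sized band with it. Any mature protein counted in the total would overstate the standard's precursor content and inflate the patient values.

Make a small batch first, with C-terminally tagged wild type and mutant in parallel cultures. Load both media on one reducing blot and use an anti-tag antibody, so that you see only what the constructs produce. Skip lysates, which are nearly all precursor with either plasmid. A mature-sized band in both lanes tells you the block is incomplete.

If you find it, begin by trying a scan of the whole precursor, through the mature domain, for two arginines separated by two residues. This offers candidate backup sites without proving that any is cut.

Even a clean tag blot leaves out the cells' own GDF15, which your total assay would count. Hold off on the large batch, and don't assign the total as precursor while the medium contains appreciable mature protein.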